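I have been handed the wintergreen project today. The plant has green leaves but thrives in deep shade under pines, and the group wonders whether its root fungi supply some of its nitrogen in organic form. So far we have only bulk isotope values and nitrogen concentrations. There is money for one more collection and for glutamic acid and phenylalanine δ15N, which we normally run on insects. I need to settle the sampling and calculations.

My first instinct is to reuse our insect equation, TP = (Glu − Phe + 8.4)/7.6 + 1, but that requires Phe to pass unchanged from food to feeder. Plants living on fungi can raise Phe by some 10–20‰, with little change in Glu. Deamination for phenylpropanoid synthesis is the likely cause, though it is untested. With the fungus lifting Glu and the plant lifting Phe, I could get a TP near 1 whether or not uptake occurs. I must keep the two amino acids apart.

1. I will mark replicate plots of about 2 × 2 m, each containing wintergreen and several autotrophs. Everything depends on these local references.
2. I will take young, fungus-free leaves at one stage, since older, lignified material may read a few per mil higher.
3. I will seek pure tissue of the fungal partner, with heavily colonised roots as a rough substitute. Failing both, I can estimate fungal Glu as autotroph Glu + 6.5‰ and fungal Phe as autotroph Phe − 0.7‰, which adds no independent evidence.
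4. For each amino acid, I will compute ε = wintergreen δ15N − mean δ15N of that plot's autotrophs, and then wintergreen minus fungus.
5. I will count uptake as supported if both ε values stand clearly above reference variation and Phe has gained more than Glu relative to the fungus. Against the autotrophs, either may be larger.
6. I will check that measured fungi have a TP of roughly 2–3 and see whether our bulk data agree.

Values near zero would give me no support, although inorganic uptake could be diluting a real signal. Use in green plants is preliminary, so I would want a tracer to confirm a positive result. Even strong enrichment will not tell me about carbon transfer or how dependent the wintergreen is.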